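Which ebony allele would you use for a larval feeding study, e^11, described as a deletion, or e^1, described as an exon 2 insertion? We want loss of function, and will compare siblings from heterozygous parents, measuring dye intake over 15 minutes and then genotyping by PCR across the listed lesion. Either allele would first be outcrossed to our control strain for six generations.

Genetic background would normally be my first concern, but your outcrossing largely takes care of it.

Both options ask a written description to predict a gel. Stocks are usually maintained by appearance, which can be right even when the molecular description doesn't fit, and an assay built on that description may sort nothing. The choice should therefore turn on which lesion has been confirmed.

With e^1, you risk calling heterozygous and mutant siblings wild type, leaving no groups to compare. Its annotated insertion can fail to show up, with a product of wild-type size appearing across the site. There is no established explanation, and the evidence from different labs is mixed, so amplify from dark adults before considering it.

Choose e^11, whose deletion of roughly 500 bp is independently verified. Locate it in your stock and design primers outside both breakpoints. A 1,000 bp wild-type product should shrink to about 500 bp, and known heterozygotes must show both with your single-larva extraction. If you want proof of loss of function, use a western blot. Ebony protein is undetectable in e^11 although its mRNA can be elevated, so quantitative RT-PCR could make you reject a good stock.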